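A swab from a sheep's nose comes out coated in mucus and cells. Even its purified DNA can inhibit PCR, possibly through sheer background DNA, so that a tenfold dilution finds mycoplasma carriers that the neat extract misses.

Marine chemists meet something similar when their enzymes fail to detect a diatom polysaccharide in concentrated medium. Other polymers possibly inhibit the digestion, and purification brings the signal back. Both negatives probably come from the target's surroundings, and so would recur on repetition.

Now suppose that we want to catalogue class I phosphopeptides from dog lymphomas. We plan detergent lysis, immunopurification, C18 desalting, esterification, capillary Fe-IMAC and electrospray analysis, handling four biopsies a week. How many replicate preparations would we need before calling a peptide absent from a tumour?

No number is enough if every replicate is equally muffled. Our version of the swab's inhibitor is detergent and polymer, which survive C18 and probably suppress ionization in human preparations. C18 can lose hydrophilic peptides too. In dogs, we should suspect reproducible false absences.

So first split a spiked sample between C18 and a hydrophilic interaction tip, called HILIC. Load that tip in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute in 50% acetonitrile/0.2% acetic acid. Lyse with Benzonase and 2 mM magnesium chloride so that DNA cannot plug the capillary, and esterify twice for only 15 minutes. If HILIC recovers more, switch, and set replicate numbers from its variability.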